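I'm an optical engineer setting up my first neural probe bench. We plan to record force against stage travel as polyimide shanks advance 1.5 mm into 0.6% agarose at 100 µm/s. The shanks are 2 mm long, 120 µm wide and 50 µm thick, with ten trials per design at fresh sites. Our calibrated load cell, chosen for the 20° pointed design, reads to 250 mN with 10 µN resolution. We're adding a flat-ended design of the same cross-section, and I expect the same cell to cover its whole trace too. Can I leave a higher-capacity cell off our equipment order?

A flat end will dimple the gel further before breaking through, so I expect a higher puncture peak than the pointed design gives. What matters is whether that peak could approach 250 mN. The end face measures 120 by 50 µm, or 0.006 square millimetres, so full scale corresponds to about 40 MPa. Agarose at 0.6% has a stiffness of the order of kilopascals to tens of kilopascals. Small punches can need pressures well above the modulus, but even a generous 1 MPa gives only 6 mN.

Friction adds to this as the shank advances. At full depth the embedded side area is about half a square millimetre, and an equally generous shear stress of 10 kPa contributes about 5 mN. Rate effects at 100 µm/s will not close the remaining gap.

The shank itself also limits the load. Taking about 3 GPa for polyimide and a free length of 2 mm, I get a buckling load of roughly 2 mN if the tip can slide and 20 mN if it is pinned. If the gel somehow refused entry, the probe would bow long before the cell saturated. A much larger reading would suggest the holder hitting something, but the planned travel leaves about half a millimetre of clearance if the whole shank is exposed.

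At the other end of the range, could a real puncture go unseen? I expect forces from a few tenths of a millinewton to a few millinewtons, which is tens to hundreds of resolution steps. The very first contact may be indistinct, but the blunt design's peak should be easier to resolve than the pointed one's. Using fresh sites also prevents an old track from erasing that peak.

I am confident that the existing cell will cover the whole flat-ended trace with ample margin, so yes, the higher-capacity cell can stay off the order.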